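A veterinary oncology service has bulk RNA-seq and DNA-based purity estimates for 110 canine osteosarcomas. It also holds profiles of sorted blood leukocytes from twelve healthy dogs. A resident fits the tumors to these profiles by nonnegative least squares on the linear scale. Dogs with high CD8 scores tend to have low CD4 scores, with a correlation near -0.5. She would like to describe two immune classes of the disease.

The two scores that oppose each other belong to very similar references, between which a fit can easily trade signal.

**1. Why might the two classes be illusory?**

Squaring gives a tenfold residual a hundredfold weight. A signature gene expressed enormously in an osteosarcoma pulls the shared T cell signal toward whichever subset fits that gene better, lowering the other. Across dogs, this can look like two kinds of tumor. Removing genes that are high in sorted leukocytes is insufficient, because the culprit may be quite ordinary there.

**2. What should she do before naming classes or pooling the subsets?**

She should confirm the groundwork. Signature genes must correlate negatively with purity (r ≤ -0.2, P ≤ 0.05), and both datasets need joint batch correction. Each reference should be a median of ten or more samples, with just one retained among types correlated at 0.9 or higher. Any gene in a reference's top 1% of signature expression is excluded. She then minimizes Σ_g (Y_g − Σ_c f_c X_gc)², where Y is the tumor, X holds the references, and the abundances f are nonnegative.

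If the CD4–CD8 Pearson correlation remains at or below -0.3, she takes the essential step. She lists the most expressed remaining signature gene in each dog's tumor, strikes every listed gene from all tumors and the references, and fits again. She repeats this until r exceeds -0.3 and works from the new scores. Only persistent anticorrelation or exhausted markers call for a combined T cell score.

**3. How can she tell whether the new scores are right?**

The final correlation cannot tell her, because she stopped on it. She should report it with the original value and the discarded genes, and verify that losses were small and subset markers remain. The cutoff is a rule of thumb with unproven accuracy, so CD4 and CD8 staining is the best test. If staining confirms an inverse relationship, she should preserve it.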